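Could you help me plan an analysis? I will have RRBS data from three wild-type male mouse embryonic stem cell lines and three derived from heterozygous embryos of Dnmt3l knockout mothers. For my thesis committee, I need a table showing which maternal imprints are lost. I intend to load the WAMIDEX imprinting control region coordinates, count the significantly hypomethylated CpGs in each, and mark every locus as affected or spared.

That table could list Zac1 and Grb10 as spared or poorly covered when both have lost their imprints. In RRBS of these cells, about half to nearly all of their hypomethylated CpGs lie between or just beyond the WAMIDEX intervals, probably because the catalogue splits or truncates a continuous imprinted region. Other affected maternal control regions show up with the listed coordinates, so the table would look convincing.

Work in this order:

1. Test individual CpGs across the genome, three lines against three, before applying any annotation.
2. Start by requiring at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.
3. Display the hits alongside the intervals, with the gaps and both flanks in view.
4. Find adjoining hits that drop from about 50% methylation in wild type to very low levels in the mutant. Merge intervals where these fill a gap, and extend them where these continue past an edge.

Make your affected or spared calls on the revised intervals, and give the committee the old and new coordinates for each change.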